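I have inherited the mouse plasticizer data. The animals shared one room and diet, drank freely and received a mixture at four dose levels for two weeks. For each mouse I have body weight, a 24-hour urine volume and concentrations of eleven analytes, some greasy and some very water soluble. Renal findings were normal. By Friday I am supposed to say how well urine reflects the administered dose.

My reflex is to multiply everything by volume, but what would that remove? These mice lived alike, and a whole day's urine already averages over their drinking bouts. Meanwhile, a few drops stranded on the funnel are a real fraction of a mouse's output. I could weaken most of my correlations by importing that error. The greasy compounds worry me most, since their concentrations may hardly respond to flow. Even the water-soluble ones might gain just a few hundredths in R², or slip, because volume cannot fix differences in uptake, metabolism or recovery.

Concentration will therefore be my default. That expectation rests on thin evidence from rats, so I need to check it in these mice.

First I will plot volume against dose, since a trend would mean that multiplying alters the signal too. Then I will fit concentration and amount against dose in the same mice, adding amount per kilogram if weights differ. Resampling mice within dose groups will give an interval for each R² difference. An analyte switches only if its gain is convincing.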